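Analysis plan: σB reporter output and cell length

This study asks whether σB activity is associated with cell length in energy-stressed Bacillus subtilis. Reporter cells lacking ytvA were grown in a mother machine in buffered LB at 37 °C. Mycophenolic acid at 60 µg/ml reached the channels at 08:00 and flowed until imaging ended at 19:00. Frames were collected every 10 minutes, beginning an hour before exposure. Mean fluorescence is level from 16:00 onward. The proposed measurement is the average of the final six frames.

The final six frames will be used as proposed. Endpoint scoring understates induction when mycophenolic acid exposure is brief, since the signal takes about 190 minutes to climb halfway, compared with about 20 for the transient response to 40 µM CCCP. Here the endpoint falls more than ten hours into exposure, on a level trace, so the slow rise is already complete. We will subtract each lineage's pre-exposure mean from its endpoint mean and correlate the difference with its average cell length over the same frames. No timing adjustment is required.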